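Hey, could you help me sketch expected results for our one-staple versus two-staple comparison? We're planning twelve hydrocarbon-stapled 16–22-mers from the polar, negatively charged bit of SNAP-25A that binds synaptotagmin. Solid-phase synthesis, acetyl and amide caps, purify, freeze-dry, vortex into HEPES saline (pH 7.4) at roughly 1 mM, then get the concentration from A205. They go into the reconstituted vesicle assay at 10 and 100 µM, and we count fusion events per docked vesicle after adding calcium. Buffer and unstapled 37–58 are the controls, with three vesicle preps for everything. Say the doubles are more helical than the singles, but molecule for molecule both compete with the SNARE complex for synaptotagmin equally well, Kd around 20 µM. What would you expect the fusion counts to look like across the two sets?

Let's follow the peptide from the resin. Truncated and incompletely stapled chains should mostly leave during purification, costing us yield. Freeze-drying leaves water and counterions in the powder, and vortexing may leave some peptide on the tube, but we measure concentration afterwards, so those don't bias the dose.

Could the dissolved material be clumps, especially with two greasy staples? If half of a double were tied up, its target occupancy at 10 µM would fall from about 33% to 20%, which could matter. But these are short, polar, negatively charged peptides that repel each other at pH 7.4, and we dilute them ten- to a hundredfold from the stock. Aggregation on that scale is unlikely, and spinning the stock before reading it leaves any undissolved material behind.

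Next we read A205. The backbone contributes roughly 50,000 per molar per centimetre, so an extra isolated alkene should shift that by a few percent at most. HEPES and chloride absorb here too, but a roughly hundredfold dilution into water with a matched blank handles that.

In the assay, the peptide could stay free, bind synaptotagmin or enter membranes. The second staple favours membrane binding somewhat, but the charged, polar sequence opposes it, particularly with anionic lipids. Synaptotagmin should be too scarce to deplete micromolar peptide, so free concentration stays near what we added. Finally, dividing by docked vesicles takes differences in docking number out of the count.

So we expect singles and doubles to inhibit about equally. Any binding benefit from helicity is already included in the Kd. At 20 µM Kd, we get about 33% occupancy at 10 µM and 83% at 100 µM. If triggered fusion tracks unoccupied synaptotagmin, we can sketch both sets at roughly 67% and 17% of buffer, with the unstapled peptide near buffer if it binds weakly. High local SNARE concentration and synaptotagmin-independent events could make both drops shallower, without separating the sets.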